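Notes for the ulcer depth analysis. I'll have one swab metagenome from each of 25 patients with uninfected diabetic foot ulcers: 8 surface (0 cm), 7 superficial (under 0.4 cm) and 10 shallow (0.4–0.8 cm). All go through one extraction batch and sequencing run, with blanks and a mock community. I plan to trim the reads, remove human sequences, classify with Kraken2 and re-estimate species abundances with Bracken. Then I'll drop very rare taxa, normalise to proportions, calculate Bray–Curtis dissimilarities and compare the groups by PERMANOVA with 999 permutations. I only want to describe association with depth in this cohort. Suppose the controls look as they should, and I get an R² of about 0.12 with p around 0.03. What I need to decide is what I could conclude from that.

A bacterium lifted from an ulcer meets oxygen, drying and a wait before freezing. It may die, but its DNA remains countable. Distortion would require hours of warm growth or degradation that also differed by depth group, which is unlikely with prompt, uniform handling.

Unequal spread could also influence PERMANOVA, particularly when a small group is much more variable than a large one. Groups of 8, 7 and 10 are nearly balanced, however. The result corresponds to a pseudo-F of 1.5, whereas doubling the variance of the smallest group would raise the expected value only to roughly 1.1. Dispersion is therefore an unlikely sole explanation, although PERMDISP and an ordination should accompany the test, and a marked difference would qualify the interpretation.

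The result would support a modest association between depth category and the relative composition of swab communities in this cohort. Three groups among 25 samples give an R² of about 0.083 by chance, so 0.12 corresponds to an adjusted value of about 0.04, and both should be reported. It would not establish a gradient with depth or identify which groups or species differ.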